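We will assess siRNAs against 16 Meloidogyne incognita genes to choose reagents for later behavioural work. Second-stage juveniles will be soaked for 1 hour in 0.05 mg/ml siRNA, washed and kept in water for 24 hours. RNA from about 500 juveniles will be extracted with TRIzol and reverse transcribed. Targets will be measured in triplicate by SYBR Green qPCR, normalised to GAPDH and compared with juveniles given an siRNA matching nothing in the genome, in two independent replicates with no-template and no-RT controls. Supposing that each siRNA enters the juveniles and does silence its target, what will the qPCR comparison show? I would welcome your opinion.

Your qPCR measures how much transcript remains a day after the siRNA was removed, which depends on recovery as well as silencing. A one-hour soak is a short pulse. Nematodes can amplify the silencing signal, so some knockdowns should persist, but duration varies between genes, and 24 hours is ample time to replace many mRNAs. Feedback on transcription can even push levels above the control. A target that fell by 70% early on would need only about a threefold recovery to look untouched, which is quite plausible in a panel of 16.

Drift in GAPDH is a smaller worry. Your control siRNA accounts for general soaking effects, and similar RNA inputs should reveal any large target-specific shift.

I would expect a mixed result, with some targets reduced, some apparently unchanged and possibly some elevated, even though every siRNA worked. Which genes will do which cannot be predicted without testing, so don't discard reagents on the 24-hour value alone. Sample at roughly 2, 6, 12, 24 and 48 hours after washing, each with a matched control, at least for the apparent failures. Then schedule the behavioural assays around each knockdown window, allowing for protein loss and recovery to lag behind the mRNA.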